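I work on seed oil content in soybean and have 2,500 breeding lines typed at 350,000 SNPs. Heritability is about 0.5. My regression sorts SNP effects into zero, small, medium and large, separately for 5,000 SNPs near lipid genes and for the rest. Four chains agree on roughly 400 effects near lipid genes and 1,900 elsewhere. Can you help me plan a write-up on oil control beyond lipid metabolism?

First find out what your model would report if lipid genes explained everything. Breeding lines share long haplotypes, so weak lipid-gene effects can be assigned to correlated SNPs in the far larger class. All four chains can agree on that same misplacement.

1. Tabulate mean counts for each class and effect size.
2. Generate phenotypes for your actual 2,500 lines at heritability 0.5, drawing causal SNPs only from the lipid class.
3. Generate further sets with progressively more causal SNPs elsewhere.
4. Refit replicates with unchanged settings, and list all scenarios compatible with your table.

The lipid-only run matters most. If it yields around 1,900 outside effects and matches the other cells, your counts cannot demonstrate control beyond lipid genes, though such control remains possible. If it yields far fewer, take the excess seriously and report the outside fractions that fit.

Do not subtract a leakage figure borrowed from another population. Misplaced effects can number from hundreds to thousands, and the reasons for that range are poorly understood.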